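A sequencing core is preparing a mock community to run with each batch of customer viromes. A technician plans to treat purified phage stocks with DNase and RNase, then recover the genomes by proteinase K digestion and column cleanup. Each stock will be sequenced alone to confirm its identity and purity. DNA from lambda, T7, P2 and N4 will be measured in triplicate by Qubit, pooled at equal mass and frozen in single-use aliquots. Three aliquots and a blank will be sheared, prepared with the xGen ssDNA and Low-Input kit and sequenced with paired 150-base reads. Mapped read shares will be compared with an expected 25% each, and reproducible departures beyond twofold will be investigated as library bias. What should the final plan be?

The expectation of 25% each is sound. These genomes range from about 34 to 70 kilobases, so equal masses contain different numbers of genomes, but sheared DNA yields fragments in proportion to mass. No correction for length is needed when comparing read shares.

A mismatch between genome chemistry and the assay could distort those shares, but all four phages carry linear double-stranded DNA without the extensive base modifications that might impede amplification. One Qubit double-stranded assay therefore suits them all, and the kit's denaturation step makes their fragments available for adapter attachment. Their GC contents, roughly 41 to 50%, are unlikely to cause a twofold bias. Cohesive ends and terminal repeats occupy too little sequence to matter after shearing, and any short shared regions should barely affect the mapping of paired reads.

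Host DNA is a more plausible risk, since it would inflate a stock's measured mass and make that phage appear underrepresented. Nuclease treatment before opening the capsids should remove most of it, and sequencing each stock alone would reveal what remains, along with any unexpected phage. Triplicate measurements should keep quantification error well below the threshold, while single-use aliquots limit deterioration and the blank exposes reagent contamination. The pool cannot report on particle extraction or recovery of single-stranded genomes, but that does not undermine its use for detecting library bias among double-stranded templates.

The core should proceed as written, pooling the four verified DNAs at equal mass, sequencing three aliquots and the blank, and investigating any share reproducibly below 12.5% or above 50%.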